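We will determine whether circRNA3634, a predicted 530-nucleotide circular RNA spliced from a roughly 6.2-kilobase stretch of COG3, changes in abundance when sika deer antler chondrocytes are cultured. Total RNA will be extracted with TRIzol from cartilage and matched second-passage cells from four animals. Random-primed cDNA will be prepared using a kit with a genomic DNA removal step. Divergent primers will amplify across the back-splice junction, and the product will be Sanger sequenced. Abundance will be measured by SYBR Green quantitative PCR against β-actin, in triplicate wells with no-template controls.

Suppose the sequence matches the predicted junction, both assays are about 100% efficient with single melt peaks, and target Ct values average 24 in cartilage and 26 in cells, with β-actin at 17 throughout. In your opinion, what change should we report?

If this comparison turned out wrong despite clean controls, I would look first at β-actin. Chondrocytes spread and reorganise their cytoskeleton in monolayer culture, and a rise in actin expression could make an unchanged circle appear depleted. Neither sequencing nor melt curves would reveal that. To explain your whole difference, however, actin would have to rise fourfold per unit of RNA while the cell reactions happened to receive fourfold less cDNA, leaving its Ct at 17. With comparable RNA inputs, that coincidence is unlikely. The usual difficulty with cartilage, poorer RNA or inhibition by co-purified matrix, would reduce the effective input on the tissue side, which is the opposite of what this explanation needs.

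I would next ask whether the junction signal really comes from a circle, since template switching or trans-splicing can give the same sequence. Such products would have to supply much of the signal and differ between matched samples to account for your result. A single product with the exact predicted junction at Ct 24 to 26, after genomic DNA removal, makes that an unlikely explanation. RNase R resistance would add direct support for circularity. Reverse transcriptase can also travel around a small circle more than once, but that should inflate both groups similarly and largely cancel in the ratio.

The ΔCt is 7 in cartilage and 9 in cultured cells, giving a ΔΔCt of 2 and a relative abundance of 0.25. I would report that circRNA3634, normalised to β-actin, is about fourfold lower in second-passage chondrocytes than in matched antler cartilage, a decrease of about 75%, with the interval calculated from the four paired ΔΔCt values.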